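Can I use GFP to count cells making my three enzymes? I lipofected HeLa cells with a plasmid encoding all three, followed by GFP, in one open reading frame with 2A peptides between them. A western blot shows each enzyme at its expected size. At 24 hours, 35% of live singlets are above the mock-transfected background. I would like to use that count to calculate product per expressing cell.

Yes, use the GFP count. A lone marker misleads when genes arrive on separate plasmids, because a cell can express some and miss others even when the DNA was premixed. Your enzymes and GFP share one reading frame, with GFP last, so green cells are translating the same message that encodes all three enzymes. Your blot also supports proper separation of the proteins. Additional colors are unnecessary here. Multiply the live cell count by 0.35, divide your background-subtracted product by that number, and report it as product per GFP-positive cell.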